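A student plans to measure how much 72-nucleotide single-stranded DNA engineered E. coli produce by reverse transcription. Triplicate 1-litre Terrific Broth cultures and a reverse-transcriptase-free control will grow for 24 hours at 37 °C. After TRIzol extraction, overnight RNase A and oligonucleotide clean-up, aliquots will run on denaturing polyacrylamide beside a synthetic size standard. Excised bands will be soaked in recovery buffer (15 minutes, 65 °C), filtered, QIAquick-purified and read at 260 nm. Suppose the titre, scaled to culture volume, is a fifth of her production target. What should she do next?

The absorbance reading measures the DNA that survives purification, so it reflects production only if recovery is high or known. To account for the whole shortfall, overall recovery would have to be about 20%.

That is quite plausible here. A 15-minute soak is brief for diffusion out of polyacrylamide, even at 65 °C, and crushed slices are often eluted for hours or overnight. Standard QIAquick gel and PCR protocols are designed for double-stranded fragments above roughly 70–100 base pairs, so a 72-nucleotide single strand may bind poorly. As an illustration, 50% elution followed by 40% column recovery leaves 20%, before any losses in TRIzol extraction or the first clean-up. The triplicates share these losses, and neither the reverse-transcriptase-free control nor a standard used only for sizing reveals them.

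She therefore cannot yet conclude that the cells missed the target, and she should measure recovery before changing the strain or culture conditions. She should spike a known amount of synthetic 72-mer into the control lysate, carry it through the whole procedure and correct her titre by the fraction recovered. Comparing her bands before excision with a dilution series of the same oligonucleotide will provide a check that bypasses elution and the final column. Only if the corrected titre still falls short should she work on production; otherwise, she should improve the purification with longer elution and an oligonucleotide column or ethanol precipitation.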